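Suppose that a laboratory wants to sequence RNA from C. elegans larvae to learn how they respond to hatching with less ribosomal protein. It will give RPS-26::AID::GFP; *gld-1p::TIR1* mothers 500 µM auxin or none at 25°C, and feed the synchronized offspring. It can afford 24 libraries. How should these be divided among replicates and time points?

Any allocation assumes that a perturbation made earlier is present in the material collected. Replication sharpens a contrast but cannot supply a missing one.

Here the contrast depends on *gld-1p*, which for unknown reasons fails to lower hatchling RPS-26 even at 1 mM. The libraries would compare larvae with equal starting levels, and any incidental auxin effects could pass for a response to ribosome shortage.

The driver must therefore be fixed ahead of dose or schedule. Use *sun-1p::TIR1*, active in germline and early embryo, with 250 µM auxin for 24 hours from L4, and confirm a fluorescence drop of about 12% in hatchlings. This slows growth only until levels recover during L1, so sample early. A reasonable division is four replicates of both conditions at hatching, at four hours and in late L1.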